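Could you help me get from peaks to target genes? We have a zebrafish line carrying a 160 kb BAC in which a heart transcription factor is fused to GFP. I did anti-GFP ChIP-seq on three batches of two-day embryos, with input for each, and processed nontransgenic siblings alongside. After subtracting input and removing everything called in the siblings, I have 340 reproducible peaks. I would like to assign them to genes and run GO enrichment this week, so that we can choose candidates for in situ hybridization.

Before assigning genes, set aside every peak in the stretch of genome that the BAC came from.

Wherever the BAC integrated, its reads align to that stretch, flanking genes included. If the extra copies multiply ChIP and input by c, subtraction leaves c × (ChIP − input), which can lift faint background over the threshold. The siblings lack those copies and may show nothing there, while all three transgenic batches share them and will agree. In a list as short as yours, such calls could make up a quarter or more.

1. Get the BAC's full coordinates in your assembly. If necessary, align its end sequences or find the raised plateau in transgenic versus sibling input.
2. Count the peaks inside and compare with N × L/G, the total peak count times clone length over mappable genome size. With roughly 1.3 Gb mappable, you expect about 0.04. Real sites cluster, so also count the 160 kb on each side.
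3. Withhold all peaks in the interval, even the strongest.
4. Derive the binding motif from the remaining peaks.
5. Restore a peak only on independent evidence, such as a strong motif match near a distinct summit. Test random peak-sized windows in the interval too, since a match means little if they often have one. Leave unsupported peaks unresolved, including any at the factor's own gene.
6. Confirm that no pile-up remains between the BAC's ends and that the excluded peaks are motif-poor relative to the rest.
7. Now assign genes and run GO enrichment, reporting the interval and the excluded and restored peaks.

The evidence for this precaution is limited, copy number is the likely but untested cause, and you may lose real sites without a motif. If your interval proves ordinary in both peak density and motif frequency, flagging it may be enough.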